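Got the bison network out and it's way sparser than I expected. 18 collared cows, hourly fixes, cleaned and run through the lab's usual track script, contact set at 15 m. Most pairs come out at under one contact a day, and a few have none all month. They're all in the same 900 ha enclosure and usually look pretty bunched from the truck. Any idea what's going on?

My best bet is that the network reflects hourly sampling and a tight threshold. Bison that look bunched from a truck can be well over 15 m apart. If 18 cows are scattered over a patch 200 m across, a given pair is within 15 m about 2% of the time, or one contact every two days at 24 fixes daily. GPS error blurs that further. Pairs with none all month need more explanation, though, such as separate subgroups or missing data.

I'd check these in order.

1. The threshold may be too tight for their spacing. Plot distances between pairs at matching times, then recount at 30, 50 and 100 m. If the network fills in and pairs mostly sit within a couple of hundred metres, spacing probably explains it.
2. The herd may be splitting up. Plot separation through the month for the zero pairs and map a few days. Long spells hundreds of metres apart on different routes mean those zeros are real.
3. The fixes may not line up. Count shared timestamps per pair, which should approach 720 in 30 days. If there are far fewer, look for gaps, heavy cleaning or a script that demands exact matches, and allow a couple of minutes' tolerance. A cow following the same route an hour late needs her time zone corrected.
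4. The script may count differently than you expect. Check whether it merges consecutive hits into one contact, requires a minimum duration or fits a movement model. Smoothing each cow separately can erase contacts between companions, probably by nudging their tracks apart. Compare each pair against a direct count from the fixes at the same hourly times, and if contacts vanish, report the raw rates too.

For who associates with whom, I'd use the proportion of shared fixes within 50 to 100 m, and check that the conclusions hold across thresholds. Interpolating can recover some encounters, but positions between hourly fixes are very uncertain. If you need brief close contacts, say for disease transmission, use proximity loggers or a spell of fixes every one to five minutes.

Next time you're out, use a rangefinder to estimate the spacing between collared cows.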